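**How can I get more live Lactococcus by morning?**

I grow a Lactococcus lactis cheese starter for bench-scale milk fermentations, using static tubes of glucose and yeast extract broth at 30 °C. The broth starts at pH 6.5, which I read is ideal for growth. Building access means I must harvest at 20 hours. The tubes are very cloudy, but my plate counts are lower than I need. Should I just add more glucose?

**Best answer**

Try a considerably higher starting pH first, and judge it by live counts at 20 hours. Lactococcus turns glucose into lactic acid, so a culture started at its growth optimum soon leaves it and spends much of the night in sour broth. More glucose may only make more acid. Extra base neutralizes some of that waste, and a slower start costs little if growth still finishes before you arrive.

1. Measure the pH of a spent culture. A large drop makes this approach worth trying.
2. Autoclave and cool slightly concentrated broth. Adjust portions to pH 6.5, 7.5, 8.5 and 9.0, using 1 M NaOH to raise them. Adding base afterward avoids heating sugar in alkali. The wide range matters most, because a nudge of a few tenths could miss the benefit.
3. Bring the portions to their final volume, filter at 0.22 µm, and confirm each pH on an aliquot.
4. Give equal volumes the same inoculum from one preculture, and incubate them as you normally would.
5. At 20 hours, record the final pH and plate tenfold dilutions. Do not rank the tubes by cloudiness, since dead cells scatter light too.
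6. From plates with 30 to 300 colonies, calculate CFU/ml as colonies × dilution factor ÷ ml plated.
7. Do this on three separate days and adopt the start that consistently leaves the most survivors. Check that those cells still acidify milk normally.

The best start can be surprisingly high. Haemophilus influenzae, usually grown near neutrality, can give about four times as many live cells overnight from pH 9.0 as from 7.5. That evidence is narrow, however, and neither figure can be assumed for your starter. Also check whether your strain makes base from an ingredient such as arginine, because an alkaline start can backfire in cultures that raise their own pH. Retest whenever the strain, broth or harvest time changes.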